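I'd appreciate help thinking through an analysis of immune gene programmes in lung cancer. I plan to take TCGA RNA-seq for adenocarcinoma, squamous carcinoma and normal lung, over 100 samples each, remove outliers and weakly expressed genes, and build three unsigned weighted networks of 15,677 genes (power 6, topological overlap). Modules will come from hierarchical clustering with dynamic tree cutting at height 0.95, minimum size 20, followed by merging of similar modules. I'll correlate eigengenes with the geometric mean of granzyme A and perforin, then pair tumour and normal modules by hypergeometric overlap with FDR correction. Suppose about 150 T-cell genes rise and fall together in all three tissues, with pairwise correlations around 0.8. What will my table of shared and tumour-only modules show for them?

A module can look tumour-only simply because tree cutting missed its counterpart in normal lung, so the first question is how close these genes lie to the cut. At power 6, a correlation of 0.8 gives an adjacency of about 0.26. Each gene has 149 such partners, giving a within-group connectivity near 39. Topological overlap in a uniform block is also about 0.26, so the genes join at a dissimilarity of roughly 0.74, well below 0.95. Losing them would require correlations to fall to about 0.6, or connectivity to rise roughly fivefold through neighbours they do not share. With over 100 samples, sampling noise will do neither, and 150 genes comfortably exceed the minimum size.

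The T cells themselves experience loss of blood supply, a wait after excision and then freezing. They can induce immediate-early and stress genes during that interval, but they remain in the tissue and largely retain their lineage transcripts. Bulk co-expression mainly reflects how many T cells each piece contains, and the stated correlations already include any handling effects.

Merging could join the block to B-cell, myeloid or interferon genes differently in each tissue. That would change module boundaries without erasing the overlap. As a rough illustration, two 500-gene modules would share about 16 genes by chance, so sharing most of these 150 would easily survive FDR correction.

The table should therefore show these genes as a shared module in adenocarcinoma, squamous carcinoma and normal lung, with highly significant overlaps for both tumour-normal pairings. They may sit within a larger immune module, but should not appear as tumour-only. Their eigengene should correlate strongly with the granzyme A and perforin score wherever those genes track T-cell abundance, possibly less tightly in normal lung, where NK cells also contribute substantially.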